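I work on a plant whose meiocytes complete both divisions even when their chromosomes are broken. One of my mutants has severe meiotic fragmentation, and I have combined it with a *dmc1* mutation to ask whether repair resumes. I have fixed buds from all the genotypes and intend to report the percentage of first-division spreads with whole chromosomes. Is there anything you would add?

Move your main measurement to anaphase II through early telophase II. Until sisters part, cohesion probably keeps broken pieces in place, so your planned percentage could greatly overstate rescue. Collect at least 50 or so of these later cells from several plants of each genotype. Divide fragmented cells by cells scored for each plant, and note fragments per cell. Restored repair requires values close to the *dmc1* single mutant, plus evidence that breaks were made. Check fertility against *dmc1* too, because a lower seed set points to remaining damage.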